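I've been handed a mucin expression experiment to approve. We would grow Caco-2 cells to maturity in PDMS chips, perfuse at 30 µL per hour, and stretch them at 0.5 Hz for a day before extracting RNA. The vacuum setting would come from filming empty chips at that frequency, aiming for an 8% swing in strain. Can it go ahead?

I'm being asked to transfer a moving calibration from a bare support to a covered one. A covering too soft to affect the final extension can still resist quick movement. Here each pull lasts only a second, so a slower chip would travel less, and I'd attribute the expression data to a larger swing than the cells received.

Mature epithelium can lengthen the recoil time constant from roughly 0.7 to 1.0 s without detectably changing static stretch, probably by damping. Other labs' results vary, so I need our own numbers. On a spare mature chip, I'll release a steady 10% stretch, film five seconds at ten or more frames per second, and fit an exponential. Then I'll trypsinize for an hour, confirm removal and repeat with the same pneumatics. Any gap beyond scatter also gives me a contact-free integrity check. If there is one, I'll set the vacuum by filming seeded chips at 0.5 Hz.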